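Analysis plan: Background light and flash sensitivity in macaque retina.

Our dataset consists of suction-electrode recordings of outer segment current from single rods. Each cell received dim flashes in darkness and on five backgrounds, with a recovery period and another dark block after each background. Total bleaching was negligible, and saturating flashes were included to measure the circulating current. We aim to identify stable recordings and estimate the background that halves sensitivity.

The natural first choice is to compare successive dark blocks and normalize to dark gain, and we will do exactly that.

This choice causes trouble in On parasol ganglion cells, where a circuit nonlinearity suppresses weak dark responses by an amount that depends on earlier light. Those recordings need dark measurements first and a repeated reference near 0.05 isomerizations per rod per second. Our signal is the outer segment current, which arises upstream of that circuit. Its mean dim-flash response is linear and recovers after backgrounds that bleach negligibly, so darkness is a sound reference.

We will subtract each preflash baseline, average the responses and divide peak amplitude by flash strength. Each recovered dark block will be compared with the first, using both gain and circulating current. Data following a persistent change beyond trial-to-trial uncertainty will be excluded.

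Each remaining background gain will be divided by the mean of its two neighboring dark gains. We will fit G/Gdark = 1/(1 + I/I0), where I is background intensity, and summarize the half-desensitizing intensity I0 across rods.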